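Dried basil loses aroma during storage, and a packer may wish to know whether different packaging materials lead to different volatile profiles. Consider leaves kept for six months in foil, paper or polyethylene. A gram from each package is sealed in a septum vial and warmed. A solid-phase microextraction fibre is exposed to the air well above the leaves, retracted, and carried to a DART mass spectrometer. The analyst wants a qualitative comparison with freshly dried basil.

The choice of mounting depends on what actually enters the gas stream. When dried leaf is placed there, whole or ground, it can char and release particles that settle in the inlet and contribute to subsequent spectra. Such material is best enclosed in the tip of a folded filter-paper cone. In this example, however, the basil remains in its vial. The fibre has touched only vapour and carries no plant solids, so it should be exposed directly in the normal manner. A paper barrier would only hinder desorption of the small amount collected.

Begin by conditioning the fibre according to its manufacturer's instructions. Calibrate the spectrometer in positive mode, and choose a helium temperature that releases the volatiles while remaining within the coating's rated limit. Record the clean fibre, then sample an empty sealed vial to identify ions from the septum and the laboratory air.

Treat all the basil vials identically. Leaf mass, vial size, warming temperature, equilibration time and collection time each affect what the coating takes up, and differences in them can easily be mistaken for an effect of packaging. This consistency matters more than any other part of the procedure.

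Transfer the loaded fibre promptly, since volatile compounds begin to escape once it leaves the vial. Fix its holder so that the coating occupies the same place in the stream each time, start acquisition, and extend the fibre. Continue until the signal has decayed. Before the next collection, expose it again to confirm that it is clean, and recondition it if peaks remain.

Analyse at least three separately filled vials for each packaging material and for the fresh reference, in mixed order. Average each spectrum over the desorption period, subtract the empty-vial background, and look for differences larger than those among replicates.

The resulting profiles are qualitative. Many terpenes are isomers and cannot be distinguished by mass alone, so assigning a change to a particular aroma compound generally requires GC-MS.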